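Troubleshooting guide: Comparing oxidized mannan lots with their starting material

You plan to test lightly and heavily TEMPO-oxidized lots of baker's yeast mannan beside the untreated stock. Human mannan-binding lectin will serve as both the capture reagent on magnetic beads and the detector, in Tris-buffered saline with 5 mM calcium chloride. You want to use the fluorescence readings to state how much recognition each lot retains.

A single buffer gives an incomplete answer. Oxidized mannan reads lower than untreated mannan, but raising calcium chloride to 30 or 100 mM removes part of that deficit, for reasons still unknown.

Titrate every lot and the stock to below saturation at 5, 30 and 100 mM. Maintain each concentration from capture through detection, with its own blanks. Do not treat the best recovery as the real value, since it could mask a loss that matters. If the deficit shifts, report the full series and judge each lot at the calcium level of its intended use.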